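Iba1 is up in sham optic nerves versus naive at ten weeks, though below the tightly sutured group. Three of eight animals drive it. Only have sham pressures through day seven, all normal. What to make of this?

I'd suspect those three shams had a real, mild injury, most likely from an unrecorded pressure rise. Normal readings through day seven say little about the next nine weeks.

1. The loops may have tightened. In rats, a circumlimbal loop that merely lies flat can cause hypertension by three to five weeks, even in fully grown eyes. Look for a limbal groove or embedded thread, and measure pressure in any surviving shams. Next time, leave visible gaps above the conjunctiva. Even loose loops sometimes tighten, so measure weekly to the endpoint against a preset rule, such as at least 80% of readings below 20 mmHg.

2. Suture irritation or surgical trauma could have activated microglia without raised pressure. Check for granulomas and notes of red eyes or difficult surgery. Short ends and minimal traction help.

3. Staining or sampling may differ. See whether the three share a batch, poor perfusion or distance from the globe, and restain matched sections alongside naive tissue.

The most useful check is a masked RBPMS ganglion cell count or axon count in all eight, against their fellow eyes. Loss in the same three supports injury, though it can't prove pressure caused it. Normal counts leave mild stress possible, since microglia can respond before cells die. Raised Iba1 in an unoperated fellow nerve too points towards processing or something systemic.

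Keep all eight in the analysis, plot individual animals and report the pressure gap. Compare the tight group with both controls, because injured shams would make you underestimate its effect.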